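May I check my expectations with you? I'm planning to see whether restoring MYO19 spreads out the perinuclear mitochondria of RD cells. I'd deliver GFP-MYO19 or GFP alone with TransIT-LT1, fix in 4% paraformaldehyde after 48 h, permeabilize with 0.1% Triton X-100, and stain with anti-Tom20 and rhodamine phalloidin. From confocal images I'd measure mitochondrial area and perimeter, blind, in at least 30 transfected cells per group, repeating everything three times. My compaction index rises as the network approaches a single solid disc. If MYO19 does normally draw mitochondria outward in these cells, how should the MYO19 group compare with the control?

Let me start with the motor. MYO19 binds the mitochondrial outer membrane through its C-terminal tail, with help from Miro proteins, and its N-terminal head pulls on actin. That lets it move mitochondria and tether them to actin away from the cell centre. Your index responds to how much outline the network has for its area. A tight perinuclear mass has little perimeter and scores high, whereas the same material drawn out into strands and separate pieces has much more perimeter and scores low.

I do pause over the GFP, since you are asking a fusion protein to stand in for the native motor. To change the answer, it would have to largely disable the head or prevent the tail from reaching mitochondria. In GFP-MYO19, the tag sits at the N-terminus, far from the targeting tail, and that is a routine placement which myosins generally tolerate. It might alter speed somewhat, but you are looking at the distribution after 48 hours, and mitochondria can cross a cell in minutes to hours. Even a somewhat slower motor has ample time, particularly when overexpressed. So I see no reason for the tag to abolish or reverse the effect, and your GFP-only group covers transfection and expression of the fluorescent protein itself.

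If MYO19 draws mitochondria outward in these cells, then, the MYO19 group should have a lower compaction index than the control. I would expect the GFP-only cells to keep their perinuclear cluster, while the GFP-MYO19 cells show Tom20 staining extending farther towards the edge outlined by phalloidin, with more perimeter for a similar mitochondrial area. Transient expression varies, so individual cells will overlap between groups, and I wouldn't guess the size of the drop. Compare the means from your three repeats, and you should find MYO19 on the lower side.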